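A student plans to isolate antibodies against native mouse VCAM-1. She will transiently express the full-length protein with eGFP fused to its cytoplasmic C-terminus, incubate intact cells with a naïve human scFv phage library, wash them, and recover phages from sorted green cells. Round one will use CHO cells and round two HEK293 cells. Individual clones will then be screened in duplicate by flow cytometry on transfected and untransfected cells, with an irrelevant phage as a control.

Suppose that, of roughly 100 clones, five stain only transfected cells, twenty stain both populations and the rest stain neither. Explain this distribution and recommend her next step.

I first wonder whether green cells really display VCAM-1, since a fusion trapped inside would still fluoresce. But VCAM-1 is a type I membrane protein, and eGFP on its cytoplasmic tail leaves the signal peptide and extracellular domains untouched. Surface expression would have to be very low to defeat selection, and even partial delivery of an overexpressed protein should supply plenty. Five clones that distinguish intact transfected cells also argue against serious retention, so I doubt this explains the distribution.

Could those five recognise something induced by transfection? Untransfected controls don't exclude that, but such an antigen would have to be enriched on both hamster and human cells, whereas VCAM-1 is abundantly supplied on both. It might explain an odd clone, but probably not all five.

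The twenty that stain both populations probably bind shared surface components or are polyreactive. Switching hosts reduces these without eliminating them, especially with no depletion step. The remaining seventy-five or so are probably carried-over phage, poor displayers or binders too weak to detect. Around five percent specific hits is reasonable after two rounds from a naïve library.

I would treat the five as likely VCAM-1 binders and sequence them to identify unique clones. She should check that staining rises with eGFP and is absent on cells expressing an unrelated eGFP-tagged membrane protein, using a known anti-VCAM-1 antibody as a positive control. She can then make soluble scFv or IgG and confirm binding to endogenous VCAM-1 on TNF-stimulated mouse endothelial cells. Further panning is needed only if she wants more diversity.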